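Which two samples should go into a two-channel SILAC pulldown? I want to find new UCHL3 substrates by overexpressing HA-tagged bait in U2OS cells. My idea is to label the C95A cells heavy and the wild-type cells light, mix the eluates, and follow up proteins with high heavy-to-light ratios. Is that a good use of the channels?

**Best answer:** That ratio can reject good candidates. In these cells, overexpressed wild-type UCHL3 captures its in vitro substrate Ku80 and C95A does not, for reasons still unsettled. Isotope labelling cannot restore a protein that the bait fails to capture.

Pair wild type with the HA tag alone, and give C95A its own run against the tag if you want it. Start with twofold enrichment at a 5% false discovery rate across replicates. Keep every wild-type hit, whatever the mutant does, and take those candidates into a separate deubiquitylation assay.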